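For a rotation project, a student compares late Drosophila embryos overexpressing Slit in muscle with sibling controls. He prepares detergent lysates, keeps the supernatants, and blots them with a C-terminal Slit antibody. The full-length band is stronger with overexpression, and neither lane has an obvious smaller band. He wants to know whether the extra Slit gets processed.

Blots show only what was extracted, and pieces of one protein can extract differently.

1. Is his Slit uncleaved? He cannot tell from a missing band. An N-terminal fragment near 150 kDa would indicate cleavage.
2. Where should the C-terminal fragment run? Laboratories differ for unknown reasons, finding roughly 80 kDa without collagenase or 40 kDa after treatment. He must check both.
3. What if neither appears? Before invoking degradation, he should blot the dissociation medium and SDS-extracted pellet, then test possible matrix retention by comparing collagenase-treated and untreated dissociated cells.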